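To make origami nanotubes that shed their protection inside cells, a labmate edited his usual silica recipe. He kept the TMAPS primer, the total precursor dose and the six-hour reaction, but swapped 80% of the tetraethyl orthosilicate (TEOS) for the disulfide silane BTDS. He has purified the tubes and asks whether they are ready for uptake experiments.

They are not ready, because the remaining TEOS may have formed a shell that glutathione cannot cut, probably by outrunning the bulkier BTDS. He should replace all of it. Since BTDS alone grows slowly, he should give 50 nM tubes a sixfold excess of TMAPS over nucleobases, then a 125-fold excess of undiluted BTDS, and rotate for four days. Reports on mixtures are limited and inconsistent, so he should challenge both batches in magnesium-free buffer, with and without prior glutathione treatment. A useful shell fails only after reduction.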